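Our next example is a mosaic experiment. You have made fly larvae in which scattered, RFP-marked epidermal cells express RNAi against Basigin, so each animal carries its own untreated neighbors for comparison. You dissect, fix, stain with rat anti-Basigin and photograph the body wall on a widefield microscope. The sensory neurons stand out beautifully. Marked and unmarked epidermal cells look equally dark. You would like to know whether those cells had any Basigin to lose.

You cannot tell yet. In tissue fixed first, this antibody can miss epidermal Basigin entirely while still lighting up neurons and neuromuscular junctions. Those beautiful neurons are a misleading positive control. So reverse the order. Give the living fillet 15 minutes in primary antibody without detergent, rinse it, and only then fix it. Afterward, use Tween-20 in place of Triton X-100, as this antibody reportedly requires. The order matters most, since Tween alone won't rescue you. Judge the knockdown only once the unmarked cells show clear borders.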